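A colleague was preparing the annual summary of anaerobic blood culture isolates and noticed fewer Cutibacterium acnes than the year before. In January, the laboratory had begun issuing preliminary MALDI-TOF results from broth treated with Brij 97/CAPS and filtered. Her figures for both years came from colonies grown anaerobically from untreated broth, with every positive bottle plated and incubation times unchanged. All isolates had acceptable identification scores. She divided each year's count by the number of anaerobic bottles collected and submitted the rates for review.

Her calculation is appropriate, and the summary can go ahead.

The January change deserves a moment's thought. Two minutes in Brij 97/CAPS at pH 11.7, followed by filtration, can leave C. acnes unidentified and often does the same to meningococci. The reported explanation is that the cells break open and are lost through the filter. A summary built on those preliminary results could therefore show a false decline.

However, she counted colonies grown from untreated broth. Those organisms never met the buffer, and every positive bottle was plated regardless of its preliminary result. The new preparation cannot have removed anything from her counts.

She should finish in the usual way, expressing each rate as 1,000 times the C. acnes-positive bottles divided by anaerobic bottles collected. She should also show the counts and confidence intervals, since small totals fluctuate. No recovery experiment or correction is needed.

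If future summaries use the preliminary results, she should first check them against colonies for each species. Experience with this buffer differs between laboratories, and a thick wall does not guarantee tolerance.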